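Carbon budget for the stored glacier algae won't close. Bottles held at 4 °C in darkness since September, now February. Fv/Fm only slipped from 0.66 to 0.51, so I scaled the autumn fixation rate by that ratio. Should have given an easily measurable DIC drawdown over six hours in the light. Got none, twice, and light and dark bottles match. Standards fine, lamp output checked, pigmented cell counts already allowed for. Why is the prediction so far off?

The scaling is the likely error. Fv/Fm measures the potential efficiency of whatever photosystem II still fluoresces. It can look healthy after months of darkness even when electron transport, and with it carbon fixation, is undetectable.

The quickest check is a rapid light curve, with nine 20-second steps up to about 3,500 µmol photons per square metre per second for these heavily pigmented algae. Calculate relative electron transport as 0.5 × effective yield × irradiance, and compare with autumn data if available. If there is no response, check the instrument with a filtered blank and active algae.

Undetectable transport would explain your bottles, but leaves the cause open. The possibilities are these.

1. Rubisco and other downstream machinery have been degraded or switched off, and six hours is too short for recovery. Give a subsample 20–50 µmol photons per square metre per second at 2–4 °C, and repeat the curve and assay after one, three and seven days, or longer. Returning transport and drawdown show the loss is reversible.
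2. The assay light is overwhelming cells now acclimated to darkness. If Fv/Fm drops sharply after incubation and stays down, start dimmer and raise the light gradually.
3. Many pigmented cells are dead. They still get counted, while Fv/Fm may mainly reflect survivors. Check chlorophyll autofluorescence and SYTOX Green exclusion, bearing in mind that the dark pigment can mask both.

If drawdown stays undetectable, use carbon-13 bicarbonate uptake, which is much more sensitive. For the budget, enter February fixation as below your detection limit, and measure dark respiration separately over several days to estimate storage losses.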